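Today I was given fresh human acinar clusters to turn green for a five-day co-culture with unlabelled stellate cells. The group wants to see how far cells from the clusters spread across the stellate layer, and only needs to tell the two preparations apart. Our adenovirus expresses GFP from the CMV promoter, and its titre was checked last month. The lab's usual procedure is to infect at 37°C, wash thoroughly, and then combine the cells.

Is there any reason to change the temperature? Warm infection causes trouble when labelling depends on the Amylase promoter, which fades as acinar cells become duct-like. That is when a night with the virus at 4°C pays off. My vector uses the constitutive CMV promoter, so the cells can make GFP whether or not they remain acinar. I will infect at 37°C as usual, wash well so that free virus does not reach the stellate cells, and set up the co-culture, keeping a spare well to confirm fluorescence.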